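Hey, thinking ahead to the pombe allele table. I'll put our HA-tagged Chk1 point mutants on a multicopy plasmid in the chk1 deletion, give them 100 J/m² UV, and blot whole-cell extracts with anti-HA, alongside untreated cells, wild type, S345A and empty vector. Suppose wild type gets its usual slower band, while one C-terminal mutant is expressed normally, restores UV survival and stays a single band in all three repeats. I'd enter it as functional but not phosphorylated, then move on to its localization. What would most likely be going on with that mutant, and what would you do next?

The slower Chk1 band depends on Rad3 phosphorylating S345, and that phosphorylation is normally needed for checkpoint function. A mutant that protects cells without it would be surprising, so I want to look at each half of that entry.

Normal expression and three repeats, with wild type shifting alongside, make failed irradiation or a poor gel unlikely. Could the survival be misleading? Extra Chk1 from a multicopy plasmid can delay mitosis, and C-terminal changes can relieve autoinhibition, so a bypass is possible. S345A on the same plasmid helps here. If it stays UV sensitive, dosage alone is not enough, and this mutant would need a special activating property. Strong constitutive activity should also show up as elongated untreated cells.

Then there is the single band. Anti-HA reports migration, and a phosphate adds far too little mass to explain a visible shift. The retardation comes from how the modified chain binds SDS and behaves in the gel, which depends on its sequence. A substitution could remove that effect while S345 is still phosphorylated. With excess Chk1, a phosphorylated fraction too small to see could also be enough for rescue. Either would explain everything without a new route to activation.

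Provided S345A fails to rescue, I think the mutant is most likely still phosphorylated, with no visible shift, although I can't exclude a true bypass. I would enter it as "functional in multicopy, no detectable mobility shift, phosphorylation undetermined". Before localization, I would immunoprecipitate it through the HA tag, with and without UV, and probe with an antibody that recognizes phosphorylated S345 in pombe Chk1, using wild type and S345A to establish specificity.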